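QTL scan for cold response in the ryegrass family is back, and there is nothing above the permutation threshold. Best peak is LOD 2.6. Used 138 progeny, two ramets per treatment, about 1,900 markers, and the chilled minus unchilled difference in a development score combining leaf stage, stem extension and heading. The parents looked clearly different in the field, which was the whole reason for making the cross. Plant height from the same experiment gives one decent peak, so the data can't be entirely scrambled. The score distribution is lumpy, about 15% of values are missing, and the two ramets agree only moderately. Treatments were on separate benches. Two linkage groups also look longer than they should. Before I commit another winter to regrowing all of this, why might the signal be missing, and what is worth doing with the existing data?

Most likely a noisy phenotype is hiding moderate QTL. A difference carries both treatments' errors, your score mixes distinct traits, and roughly 117 usable progeny will reliably reveal only large effects. I would reanalyse in this order.

1. Split the score. Scan each component within each treatment, then test genotype by treatment interaction. Estimate repeatability first to see which traits merit scanning. Check that leaf stage and stem extension track heading, since leaf counts and stems can be poor guides to cold response in timothy, though ryegrass may differ.
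2. Examine the missing values. If they are plants that never headed, you have dropped the most informative ones. Analyse headed versus not, or censored heading time.
3. Fit row and position effects if recorded. Bench is confounded with treatment, but a uniform bench effect only shifts the mean and would not erase QTL.
4. Repair the long groups, checking for excess double crossovers, distorted markers and sample errors. A single-marker scan quickly shows whether map order matters. The height peak argues against wholesale mix-ups.
5. Scan both parental maps. An outbred F1 reveals only loci heterozygous within a parent, so contrasting parents can give progeny that barely segregate.

Rerun the permutations, and treat LOD 2.6 as only a lead.

If a component is repeatable, regrow with four ramets, treatments randomized together after chilling, and an intermediate cold duration if nearly all chilled plants headed. If progeny hardly differ genetically, intercross F1 plants instead.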